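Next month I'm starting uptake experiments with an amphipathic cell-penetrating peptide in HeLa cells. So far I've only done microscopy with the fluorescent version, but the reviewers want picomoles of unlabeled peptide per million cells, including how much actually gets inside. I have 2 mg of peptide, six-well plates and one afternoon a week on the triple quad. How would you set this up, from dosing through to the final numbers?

I'd measure intact peptide by LC-MS/MS in paired wells, using washed cells for total associated peptide and trypsinized cells to estimate what is inside. Order an isotope-labeled internal standard now, or a close analogue if time is short.

1. Make a 1 mM stock, corrected for peptide content, and freeze aliquots in low-binding tubes. At 2.5 kDa, 2 mg covers over 100 wells at the dose below.
2. Spend your first afternoon on transitions, carryover and a curve in blank cell extract, roughly 1 to 1,000 nM. Use the second for recovery and a pilot.
3. Seed 300,000 cells per well. The next day, dose with 1 ml at 5 µM for an hour, or match your microscopy conditions. Run triplicates on three separate days, checking membrane damage by LDH release.
4. Wash three times with cold PBS. For total peptide, extract directly and count parallel wells. Include dosed wells without cells, because binding to plastic can look like uptake.
5. For internal peptide, wash with heparin at 0.5 mg/ml if the peptide is cationic, then trypsinize for 10 minutes at 37 °C. Add trypsin inhibitor, wash, count and pellet in a fresh tube.
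6. Extract with 300 µl of cold 75% acetonitrile containing 1% formic acid and internal standard, using 600 µl for whole wells. Sonicate the collected extracts, spin and freeze at −80 °C. Dilute just enough for good peak shape before injection.
7. Multiply concentration in nM by extract volume in ml and any dilution factor to get picomoles, then divide by millions of cells.

Check surface removal with a brief dose on ice, which should leave little signal after trypsin. If the peptide resists trypsin, try pronase, or rely on validated washes for a D-amino acid peptide.

Report the result as protease-protected intact peptide, which includes endosomal material. Claiming cytosolic delivery would need something more, such as digitonin fractionation with compartment markers.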